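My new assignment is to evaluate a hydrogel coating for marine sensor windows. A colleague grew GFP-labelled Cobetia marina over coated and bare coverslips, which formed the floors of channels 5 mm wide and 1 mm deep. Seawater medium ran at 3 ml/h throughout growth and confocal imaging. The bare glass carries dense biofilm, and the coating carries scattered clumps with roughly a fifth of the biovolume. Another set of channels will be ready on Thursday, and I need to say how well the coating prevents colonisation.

These coverslips face upwards under only about 1 mPa of shear, which I get from six times viscosity times flow, divided by width times depth squared. Cells could settle on a perfectly nonstick coating and still be there for the photograph. That would penalise the coating most, because it has so little true biofilm. If half its signal were loose, the apparent fivefold reduction would really be tenfold. I do not know the actual share, and more replicates will not reveal it.

On Thursday I need a flush. With no established setting to borrow, I will step up the flow over spare bare glass until drifting cells are gone and biovolume steadies without the biofilm ripping. Every channel will then get that rate and time, using complete medium at growth temperature.

I will image identical fields before and afterwards, and divide the second GFP biovolume by the first to get the retained fraction. Back at 3 ml/h, I will check membrane damage with propidium iodide. Only viable clumps that stay will count as colonisation. I will report both sets of measurements, since flushing may also strip fragile biofilm. For now, the existing images show aggregates whose attachment is untested.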